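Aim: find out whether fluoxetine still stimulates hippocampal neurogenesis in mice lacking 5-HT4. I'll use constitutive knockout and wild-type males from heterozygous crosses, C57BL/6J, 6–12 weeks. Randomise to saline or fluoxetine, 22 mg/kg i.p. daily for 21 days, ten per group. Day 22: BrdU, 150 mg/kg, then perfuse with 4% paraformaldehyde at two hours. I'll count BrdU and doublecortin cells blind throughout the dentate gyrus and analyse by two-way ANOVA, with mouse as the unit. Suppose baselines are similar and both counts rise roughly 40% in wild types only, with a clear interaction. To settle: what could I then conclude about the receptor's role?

The comparison assumes that both genotypes receive a similar serotonergic stimulus. Because 5-HT4 contributes to excitatory feedback onto raphe neurons, lifelong deletion could reduce serotonin release. However, 22 mg/kg daily, with accumulating norfluoxetine, should nearly saturate the transporter, typically raising extracellular serotonin by roughly twofold or more, and three weeks allows autoreceptor desensitisation. Erasing the response would require losing much of that rise, although synthesis and release machinery remain. Modest attenuation is plausible, but is unlikely to explain an absent response.

The labelling also fits the rates involved. BrdU at 150 mg/kg is near saturation, and two hours is short against a cell cycle of roughly 14–24 hours, so it measures proliferation with little contribution from survival. Doublecortin persists for roughly two to three weeks, allowing that pool to expand during treatment. Similar baselines argue against a ceiling or depleted progenitors in knockouts.

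The result would support the conclusion that 5-HT4 is required for the normal fluoxetine-induced increase in dentate proliferation and immature neurons under this regimen, while being dispensable for their baseline numbers. The knockout confidence interval would bound any residual response. Where and when the receptor acts would need conditional deletion, and lasting neuronal addition would need a longer BrdU chase.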